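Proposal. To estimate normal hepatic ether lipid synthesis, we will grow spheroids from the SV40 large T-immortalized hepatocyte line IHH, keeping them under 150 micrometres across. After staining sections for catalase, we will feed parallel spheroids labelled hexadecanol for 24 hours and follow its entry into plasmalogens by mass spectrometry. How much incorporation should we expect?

Review. Spheroids invite concern about oxygen-starved cores, but yours are small enough to make that unlikely. My concern is the step from an organelle being visible to its being fully equipped. Its enzymes arrive by more than one route, and losing one can halt a pathway while sparing the usual marker.

Hexadecanol enters ether lipids through alkyl-DHAP synthase, which, unlike catalase, is imported by peroxisomal targeting signal 2 (PTS2). IHH cells lack the necessary receptor, PEX7, and are markedly deficient in plasmalogens and phytanic acid α-oxidation, although β-oxidation is preserved. Applying this to spheroids is an inference, but the cause is probably a deletion, which culture shape would not repair. I expect very little incorporation, and hence a serious underestimate for liver.

Please stain the sections for thiolase as well, and blot the synthase. Diffuse thiolase and only the larger precursor would confirm failed PTS2 import. Establish normal synthesis in control skin fibroblasts. HepG2 imports PTS2 proteins but can still be very low in plasmalogens, so before making spheroids from it, compare your stock with fibroblasts in one assay, using the ratio of C16:0 or C18:0 dimethylacetal to the corresponding methyl ester.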